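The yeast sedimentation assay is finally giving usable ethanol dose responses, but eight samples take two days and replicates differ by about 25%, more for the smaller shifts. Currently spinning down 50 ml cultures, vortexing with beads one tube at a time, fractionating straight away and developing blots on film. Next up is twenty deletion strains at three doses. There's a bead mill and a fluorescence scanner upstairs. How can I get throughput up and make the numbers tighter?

I'd split harvesting from processing and use both instruments upstairs. Grow 10 to 15 ml cultures to the same OD, around 0.5, and stagger ethanol additions so exposures match. Spin briefly, resuspend in about 150 µl lysis buffer and freeze in liquid nitrogen. Avoid washes, which let cells recover.

Mill 12 to 24 tubes together with equal bead volumes, starting with four 30 second bursts and icing between them. Check breakage under the microscope, and confirm that unstressed protein stays soluble, since overheating creates pellets. Clear at 3,000 g for 30 seconds, save a total, then use your usual fractionation spin. Leftover supernatant distorts small shifts, so wash pellets once, identically.

Film is probably a major source of scatter because its linear range is narrow. Switch to fluorescent secondaries and low fluorescence PVDF, and establish linearity with a dilution series. Run each supernatant beside its pellet and report P/(S+P), correcting for loading. Concentrate faint pellets by a known factor.

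Twenty strains at three doses is 60 samples per replicate, or 80 with untreated controls. Run five strains plus wild type per batch, with three independent cultures and reshuffled batches. First, split one culture six ways to measure technical scatter. If gels become limiting, screen at the most informative dose and give only hits the full series.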